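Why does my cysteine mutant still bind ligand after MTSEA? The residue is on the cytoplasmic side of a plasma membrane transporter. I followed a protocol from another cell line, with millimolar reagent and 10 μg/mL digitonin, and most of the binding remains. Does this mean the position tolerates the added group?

Best answer: Possibly, but much of your transporter may never have reacted. Despite its reputation for crossing membranes, MTSEA can need thorough permeabilization, and detergent doses must be established for each cell line. Cross a digitonin series, from zero to above 25 μg/mL, with five-minute MTSEA treatments spanning 1 μM to 5 mM. Wash and compare binding with matching detergent-only wells. Use the smallest dose that maximizes inhibition while those wells retain membrane binding. Tolerance becomes plausible only if the leftover binding resists further increases in both chemicals.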